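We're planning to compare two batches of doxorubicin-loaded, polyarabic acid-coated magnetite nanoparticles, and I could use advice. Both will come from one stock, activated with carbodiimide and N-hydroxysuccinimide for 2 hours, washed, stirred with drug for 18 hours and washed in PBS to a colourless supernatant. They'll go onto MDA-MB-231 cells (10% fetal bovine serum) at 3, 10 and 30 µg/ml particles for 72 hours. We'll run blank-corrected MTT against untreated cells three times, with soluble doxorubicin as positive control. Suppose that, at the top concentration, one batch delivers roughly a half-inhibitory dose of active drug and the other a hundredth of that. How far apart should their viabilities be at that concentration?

They should be roughly 45 to 50 percentage points apart, with the stronger batch near 50% viability and the weaker at about 95 to 100% of untreated cells.

A half-inhibitory dose gives about 50% by definition. On a standard dose-response curve with a slope of one, a hundredth of that dose inhibits by about 1%, and even a fairly shallow curve gives only around 5%. The weaker batch will therefore probably be indistinguishable from untreated wells.

Toxicity from the particles themselves would narrow the gap only if it were substantial, and that is unlikely here. Polysaccharide-coated magnetite is generally well tolerated at 30 µg/ml in serum-containing medium, and the washes remove the coupling reagents. Both batches also come from one stock and are applied at the same particle concentration, so any small carrier effect is shared. Even a 10% loss would merely shift the readings to about 45% and 89%. That separation is well beyond normal MTT scatter, and three runs should resolve it clearly.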